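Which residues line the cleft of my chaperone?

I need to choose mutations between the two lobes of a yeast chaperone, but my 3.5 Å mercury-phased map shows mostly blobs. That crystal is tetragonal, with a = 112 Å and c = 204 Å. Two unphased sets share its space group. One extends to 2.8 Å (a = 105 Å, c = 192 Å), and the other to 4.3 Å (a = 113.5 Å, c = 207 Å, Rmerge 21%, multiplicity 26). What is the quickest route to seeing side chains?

Best answer: Your side chains will come from the 2.8 Å data, but get there through the 4.3 Å set. Averaging directly with the sharper crystal assumes that the masked density matches. That cell has lost about 17% of its volume, so the lobes may have twisted beyond what one operator can describe.

The other cell is within 1.5% of yours. Its Rmerge is no reason to reject it, since Rpim ≈ 21%/√(26 − 1), or about 4%. Check its outer-shell I/σ too.

1. Density-modify the mercury map, place tentative helices and mask them.
2. Index consistently and run cross-crystal averaging with the 4.3 Å amplitudes and sigmas, refining a near-identity operator.
3. Cut out each lobe's improved density and use it as a separate molecular-replacement model against the 2.8 Å data.
4. Check that the placed lobes adjoin, and calculate phases from both together.

Experience with this order is thin, so build only if both lobes become interpretable, and confirm with Rfree before choosing mutations.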